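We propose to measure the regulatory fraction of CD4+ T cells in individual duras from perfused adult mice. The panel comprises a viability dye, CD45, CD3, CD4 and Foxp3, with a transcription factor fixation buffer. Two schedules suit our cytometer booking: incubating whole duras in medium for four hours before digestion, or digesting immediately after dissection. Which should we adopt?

Review. Antibody access to the nucleus is the obvious concern, and the chosen buffer takes care of it.

A subtler issue is that cells are dissociated shortly before assessment, and such treatment can weaken them for a later challenge. In dural cytokine assays, stimulating digested cells reportedly costs considerable viability, so the tissue is stimulated intact and digested last.

That problem requires a stimulation step, however, and this panel has none. Foxp3 is stained inside the cell, but it is already present and needs no induction. Incubating the whole tissue would only add hours outside the animal. Take the second schedule: digest at once for 30 minutes at 37°C, stain for viability and surface markers, then fix, permeabilize and stain for Foxp3.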